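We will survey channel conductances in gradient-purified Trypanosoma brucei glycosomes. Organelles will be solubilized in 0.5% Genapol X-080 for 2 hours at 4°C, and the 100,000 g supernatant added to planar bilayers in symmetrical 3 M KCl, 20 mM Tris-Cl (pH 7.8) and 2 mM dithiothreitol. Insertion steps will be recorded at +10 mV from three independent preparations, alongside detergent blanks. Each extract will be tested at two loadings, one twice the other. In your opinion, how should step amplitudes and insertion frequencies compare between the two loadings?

The two measurements report different things. Step amplitude depends on the conductance of the inserting pore, the electrolyte and the voltage, all of which are the same at both loadings. At +10 mV, each nanosiemens gives 10 pA. Insertion frequency depends on how many competent channels reach the membrane, so it should rise roughly in proportion to the extract added while insertions remain independent and the bilayer is sparsely occupied.

Doubling the extract also doubles the Genapol, which could matter if it reached a concentration that disturbed the bilayer. However, a typical addition of a few microlitres to a few millilitres dilutes it roughly a thousandfold, to around 0.0005%. A twofold change at that level is unlikely to alter pore conductance appreciably, and the detergent blanks will reveal any steps caused by detergent itself.

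Insertion is stochastic and varies between membranes, so the comparison is best made within each preparation, over equal recording times and several bilayers. Counting error alone is about 10% for 100 events, and an exact factor of two should not be expected.

The amplitude histograms should therefore have peaks at the same positions and in similar proportions, with insertions roughly twice as frequent at the higher loading. Total membrane current will climb faster, but the individual steps will stay the same size.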